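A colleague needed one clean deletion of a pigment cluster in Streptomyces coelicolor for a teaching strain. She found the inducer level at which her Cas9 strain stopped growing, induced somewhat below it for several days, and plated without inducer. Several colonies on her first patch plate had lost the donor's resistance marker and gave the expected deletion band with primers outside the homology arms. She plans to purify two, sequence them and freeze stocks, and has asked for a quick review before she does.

Her plan is sound. The thing to ask about an induction chosen from growth data is whether it has led anyone to discard a guide. A dose mild enough for days of growth can supply too little Cas9 for a weak guide, so an empty screen would call for a retest with about one generation at several times the arresting level. Her screen has already produced the deletion. There was evidently enough Cas9 for this guide, and a pulse would mainly have saved time that is now spent.

She should go ahead and purify both isolates through single spores, since a mycelial colony can contain a mixture of edited and unedited chromosomes. She should then repeat the outside-primer PCR and check that a primer pair within the deleted region gives no product, using the parent as a positive control. Sequencing across the junction will establish that repair was exact. Once those checks pass, she can freeze the stocks. There is no reason to repeat or redesign the induction.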